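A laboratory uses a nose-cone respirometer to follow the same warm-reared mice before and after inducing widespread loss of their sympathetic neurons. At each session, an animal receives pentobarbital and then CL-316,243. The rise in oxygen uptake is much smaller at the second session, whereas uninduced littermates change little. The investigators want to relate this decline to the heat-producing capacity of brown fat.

Oxygen uptake equals blood flow times the arteriovenous oxygen difference. Therefore, approximately,

`measured rise = min(extra tissue demand, extra oxygen available)`.

The rise reflects capacity only while supply suffices. Anesthesia depresses supply, probably further after sympathetic loss, so pairing cannot cancel the bias.

To preserve supply, use awake chamber recordings at 33 °C. Control handling with 90 minutes of acclimation and a saline injection, then subtract the resettled baseline from the sustained CL response (1 mg/kg subcutaneously). Because this circulatory explanation remains unproven, test demand separately through respirometry of freshly digested brown fat.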